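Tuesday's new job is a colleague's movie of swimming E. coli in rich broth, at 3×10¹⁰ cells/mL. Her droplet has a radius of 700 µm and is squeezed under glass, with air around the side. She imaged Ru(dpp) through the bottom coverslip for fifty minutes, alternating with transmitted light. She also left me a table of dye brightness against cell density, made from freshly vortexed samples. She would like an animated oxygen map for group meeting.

Broth means fast respiration, so I expect oxygen to reach less than 200 µm inward. Beyond that, stalled cells will drop onto the coverslip and block light, making the most starved region look aerated. Her table describes suspended cells and probably won't fix that.

My animation needs two zones. I'll draw the core from transmitted light, ask her to confirm that nothing swims there, and colour it grey for "anoxic, inferred". It can grow or erode, so every frame needs its own outline. I'll turn brightness into oxygen only in the motile ring outside it.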